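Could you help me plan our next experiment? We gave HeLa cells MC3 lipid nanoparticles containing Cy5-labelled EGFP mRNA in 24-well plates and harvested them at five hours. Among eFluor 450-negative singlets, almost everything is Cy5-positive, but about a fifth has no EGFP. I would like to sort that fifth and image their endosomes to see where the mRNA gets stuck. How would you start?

First find out whether that fifth is healthy. These particles can damage cells so that they keep their Cy5 but barely express, and eFluor 450 can miss around half of them in HeLa.

Overlay your EGFP-negative events on forward versus side scatter, using untreated cells as the reference. Then repeat the treatment and stain unfixed cells with propidium iodide and Annexin V in calcium-containing buffer. If your candidates have low forward scatter and stain positive, report them as damaged or dying. Save the endosome imaging for stain-negative nonexpressers with normal scatter.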